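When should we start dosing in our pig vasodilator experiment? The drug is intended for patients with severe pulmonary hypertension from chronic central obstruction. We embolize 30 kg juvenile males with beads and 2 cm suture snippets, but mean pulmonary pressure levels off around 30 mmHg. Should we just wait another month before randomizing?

Rebuild the model with 15 cm strands of size 0 silk before testing the drug. Beads and snippets lodge peripherally, and waiting will not change that. Long strands alone plug large arteries durably.

Flush 15–30 per session, individually, with saline. Treat left, right, then left, a week apart, leaving the right cranial lobe open. Stop above mean pressures of 40, 45 and 50 mmHg, respectively, or sooner for faltering circulation or complete occlusion. Deaths can occur.

Randomize four weeks afterward, expecting about 50 mmHg. Evidence is slim, so confirm by catheter and angiography.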